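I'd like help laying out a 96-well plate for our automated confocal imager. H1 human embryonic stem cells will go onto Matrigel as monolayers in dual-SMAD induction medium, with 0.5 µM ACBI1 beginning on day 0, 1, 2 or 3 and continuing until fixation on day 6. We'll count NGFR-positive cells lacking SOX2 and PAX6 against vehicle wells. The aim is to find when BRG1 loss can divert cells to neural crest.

Add wells that receive ACBI1 in maintenance medium 24 hours before induction and stay on it throughout. All four of your planned starts will leave crest at control levels, although BRG1 is degraded rapidly, because depletion has to span the onset of induction.

Then map the two edges separately. In one series, vary the start from day −1 to day 3 and dose until fixation. In another, fix the start at day −1 and wash out on day 0, 1 or 2, allowing up to a day for BRG1 to return. Expect day 2 washout to give the full crest population, and score every well against continuous dosing from day −1.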